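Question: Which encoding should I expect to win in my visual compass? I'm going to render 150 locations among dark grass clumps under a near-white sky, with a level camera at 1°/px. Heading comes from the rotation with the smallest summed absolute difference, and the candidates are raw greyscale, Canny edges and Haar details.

Best answer: Two of your candidates get a free clean-up that the third is denied. When a score is dominated by large, unhelpful contrasts, whichever methods incidentally suppress them rise in the ranking, whatever their other merits.

Edges and Haar details both reduce blank sky to zeros. Raw pixels keep it, which probably makes them follow close silhouettes that shift with every step. Expect greyscale to come roughly last, inviting the false conclusion that intensities are poor cues.

That baseline is handicapped by the sky. Set sky pixels to zero in both views using the renderer's mask, and check that skyline contrast drops. At your resolution, pixels can then tie with edges and beat wavelets, though the order may vary with habitat. Wavelets need the finer detail of about 0.5°/px to lead. Report both pixel versions, and call an encoding better only if it beats the adjusted one.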